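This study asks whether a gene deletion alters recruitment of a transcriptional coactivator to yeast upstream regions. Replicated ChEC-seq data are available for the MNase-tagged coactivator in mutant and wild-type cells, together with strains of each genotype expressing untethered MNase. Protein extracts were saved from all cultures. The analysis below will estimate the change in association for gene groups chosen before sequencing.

Transcription end sites are accessible and experience the same digestion as promoters in their library, so they report background wherever they are unbound and not selectively affected by the mutation. Untethered MNase can itself change in expression and cutting, so dividing by it can fabricate differences despite depth scaling.

Should immunoblots or control tracks differ between genotypes, we will divide each gene's signal in the 500 bp upstream of its transcription start by that in 500 bp centered on its end site. We will compare the log2 ratios between genotypes. Untethered MNase, scored independently, must remain low and similar in both.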